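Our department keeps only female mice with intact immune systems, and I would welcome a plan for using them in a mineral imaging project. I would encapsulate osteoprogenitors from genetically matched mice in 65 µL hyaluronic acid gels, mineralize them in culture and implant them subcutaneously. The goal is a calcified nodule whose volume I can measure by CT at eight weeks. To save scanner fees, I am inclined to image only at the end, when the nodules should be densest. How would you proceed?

I would add BMP-2 at implantation and pay for some earlier scans. Under the skin of male NSG mice, GelMA mineralized by human osteoprogenitors loses its CT signal within weeks and forms no bone without BMP-2. Lasting persistence is untested with your gel and in female or immunocompetent hosts, so assume that your mineral could disappear too. A single blank scan at eight weeks would not tell you whether it had ever been visible.

1. Begin culture with three days in growth medium containing 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. Follow with osteogenic medium, for one or four weeks altogether. In GelMA given BMP-2, this brings detection forward to the first week, but it cannot replace the growth factor.

2. At surgery, load each study gel with 22.5 µg BMP-2 in 40 µL fibrin glue as a starting dose. This is the step that matters most. The tissue under the skin does not ordinarily build bone, and BMP-2 recruits and differentiates the progenitors that do. In GelMA, it keeps mineralized volume growing for about two months.

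3. Implant a few additional gels without BMP-2. Scan them just after surgery and every week through week 8 at a fixed threshold. This shows how long the cultured mineral lasts in your own system.

4. Scan the treated gels at baseline, midway and at week 8 with that same threshold, so that you have measured their persistence as well.

5. Take sections at the endpoint before calling any nodule bone, since a dense region on CT is not sufficient evidence.

My working expectation is that the untreated gels will fade while the treated ones gain mineral. Budget for the extra scans, and base your eight-week measurement on the gels loaded with BMP-2.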